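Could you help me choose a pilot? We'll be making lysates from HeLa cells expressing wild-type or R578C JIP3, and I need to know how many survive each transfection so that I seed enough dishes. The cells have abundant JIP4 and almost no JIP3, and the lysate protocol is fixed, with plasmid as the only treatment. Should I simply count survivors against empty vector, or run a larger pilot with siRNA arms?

You're adding a protein to cells that already contain its functional twin, which can make even the normal version toxic, probably through excess combined activity. In HeLa, JIP4 has that effect on wild-type JIP3, hiding the variant's greater toxicity.

That only misleads someone who uses the deaths to judge the mutation, however. You need the yield under a fixed protocol, and any cells lost because of JIP4 in the pilot will also be lost in the real preparation. Take the simple option. Transfect exactly as you will for the lysates, count live cells at the intended harvest time, and scale up the dishes for each construct accordingly.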